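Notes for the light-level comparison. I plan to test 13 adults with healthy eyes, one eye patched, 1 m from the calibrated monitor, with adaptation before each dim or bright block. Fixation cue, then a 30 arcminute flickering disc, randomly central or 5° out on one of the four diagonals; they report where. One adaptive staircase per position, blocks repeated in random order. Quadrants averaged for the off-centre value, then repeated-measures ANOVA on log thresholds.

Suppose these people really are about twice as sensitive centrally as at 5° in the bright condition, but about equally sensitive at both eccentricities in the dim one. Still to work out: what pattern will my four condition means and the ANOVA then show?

Twice the sensitivity means half the threshold, so your supposed effect is a gap of 0.30 log units in bright light and about zero in dim light.

I did consider whether averaging quadrants could distort that, since sensitivity varies somewhat around the visual field. In healthy eyes at 5°, though, those differences should be modest, and your diagonals are well clear of the blind spot. One quadrant would need to differ about fourfold to shift the mean log threshold by even half your effect. Any asymmetry shared by both light levels also cancels from the interaction, so averaging is reasonable.

You should therefore see the bright central mean about 0.30 log units below the bright off-centre mean, with the two dim means roughly equal. Both dim thresholds will probably be higher, giving a main effect of light level, although your supposition doesn't fix its size. The key result is a light level by eccentricity interaction, on 1 and 12 degrees of freedom, which should be detectable with ordinary threshold variability. You will probably also get an eccentricity main effect, averaging 0.15 log units, but paired comparisons should show that it comes from the bright condition.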